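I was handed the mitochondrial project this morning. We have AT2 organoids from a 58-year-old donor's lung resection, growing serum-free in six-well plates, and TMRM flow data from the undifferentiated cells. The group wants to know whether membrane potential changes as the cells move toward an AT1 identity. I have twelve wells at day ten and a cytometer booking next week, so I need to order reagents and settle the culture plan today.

A hasty result could report dissociation injury as low AT1 membrane potential. Combining LATS inhibition with Wnt and growth factor withdrawal can produce unhealthy organoids that barely come apart intact.

I can induce AGER without withdrawing anything, so I will keep our full expansion medium and supplement it with TRULI, initially 10 µM, for a week. I will allow up to half an hour in TrypLE, looking every four minutes. The culture will be mixed and mostly transitional among its AT1-like cells, so I must gate on AGER. This readout is unvalidated, so I will check surface staining and an uncoupler response.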